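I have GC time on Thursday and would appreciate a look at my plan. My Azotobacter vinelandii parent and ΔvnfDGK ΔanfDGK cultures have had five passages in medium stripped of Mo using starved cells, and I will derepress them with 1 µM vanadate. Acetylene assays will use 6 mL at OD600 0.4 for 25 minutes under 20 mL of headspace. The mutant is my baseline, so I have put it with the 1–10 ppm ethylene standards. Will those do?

You are supplying vanadate to a strain that still has NifDK and its vanadium cofactor genes. It accumulates NifDK, possibly loaded with FeV-co, and can match the parent's output.

Assume about 1.7 nmol/min/mL at OD600 1 for both strains. Your vials would reach 25 × 1.7 × 0.4 × 6 × 25 / 20, or roughly 130 ppm ethylene, so extend the standards to 300 ppm. Use cell-free vials as your baseline. Expect around 0.6% ethane in both, without taking it as proof of Vnf or Anf proteins. Evidence is sparse, so check one pilot vial first.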